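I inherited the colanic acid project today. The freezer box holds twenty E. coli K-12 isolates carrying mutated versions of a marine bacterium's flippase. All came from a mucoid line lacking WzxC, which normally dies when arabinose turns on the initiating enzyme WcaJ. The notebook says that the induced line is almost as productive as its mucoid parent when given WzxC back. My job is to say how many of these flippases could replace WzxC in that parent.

My first guess was nearly all of them, since the two lines make such similar amounts. But that comparison used WzxC, and I can't read the small gap as the added load on a feeble substitute. A variant might survive on arabinose while exporting very little, then die of trapped intermediates when wcaJ runs from its own promoter. Similar output could also conceal different precursor supplies if a later step is limiting. I don't know that either is happening, so I need a direct test.

First I'll drop isolates that make no colanic acid and retransform the other alleles. That will only show that they rescue on arabinose. Next I'll measure polymer per cell mass, colony size and cell shape against both the parent and the selection line carrying WzxC. Poor yield will worry me even if the streaks look good.

Most of my effort belongs in the parent background, with wcaJ regulation untouched. I'll add an inducible wzxC elsewhere and keep it on while exchanging the original coding region for each variant, leaving the promoter and ribosome-binding site alone. That cover keeps me from picking up suppressors as I build.

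Then every construct gets a dilution series on plates with and without inducer, with WzxC and the unmutated marine flippase as controls. I'll score colony size and the ratio of uninduced to induced counts. Sampling a few won't do, because each allele has its own margin. For those that grow, I'll remove the spare wzxC to rule out leakage and assay the polymer again.

My report will have one column for rescue with induced wcaJ and another for rescue with native wcaJ. Until the second is filled in, the answer is unknown, and I should warn the group that it could be a minority.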